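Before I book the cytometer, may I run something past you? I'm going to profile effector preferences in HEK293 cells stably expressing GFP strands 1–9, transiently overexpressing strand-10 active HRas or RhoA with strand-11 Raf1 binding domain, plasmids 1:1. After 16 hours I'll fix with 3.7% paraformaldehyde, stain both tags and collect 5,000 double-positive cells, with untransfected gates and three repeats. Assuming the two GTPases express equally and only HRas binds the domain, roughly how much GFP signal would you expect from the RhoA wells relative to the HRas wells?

My first thought is whether these fragments can assemble without the proteins binding. Tripartite split GFP was engineered using soluble fusion proteins, largely in bacteria, and relies on strands 10 and 11 rarely meeting strands 1–9 together unless something holds them close. Assembly is effectively irreversible, so overexpression for 16 hours will accumulate some accidental signal. But to rival HRas, chance encounters would have to compete with a tight interaction that holds the two strands at a far higher local concentration. I would expect that background to be small, and most visible in the brightest transfectants.

I also wonder whether these proteins break the assumption of free mixing, since both GTPases are prenylated and concentrate on membranes. That could matter if both tagged partners were confined there. The isolated Raf1 binding domain, however, is soluble, and RhoA will not recruit it. Endogenous active Ras might bring a little to the membrane, but probably only a small share of an overexpressed pool. With the usual N-terminal tags, membrane-bound HRas should remain accessible to cytosolic strands 1–9.

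So I would expect the RhoA wells to give roughly 5% of the HRas signal, plausibly 1–15%, as a rough estimate after subtracting untransfected autofluorescence. I would compare GFP intensity within the double-positive gate at matched tag staining, because percent positive can exaggerate a dim background. RhoA should sit near the negative cells with a small tail, well separated from HRas, so I would book the cytometer.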